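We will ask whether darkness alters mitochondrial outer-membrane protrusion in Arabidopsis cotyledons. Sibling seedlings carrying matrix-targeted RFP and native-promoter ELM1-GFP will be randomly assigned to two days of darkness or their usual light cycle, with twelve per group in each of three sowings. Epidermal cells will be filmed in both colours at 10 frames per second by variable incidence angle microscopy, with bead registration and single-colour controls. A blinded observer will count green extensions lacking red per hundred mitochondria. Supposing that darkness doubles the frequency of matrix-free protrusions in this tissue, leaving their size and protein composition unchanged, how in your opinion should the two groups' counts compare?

Your count depends on green faithfully outlining the outer membrane and red filling the matrix. ELM1 sits over the mitochondrial surface, so a matrix-free protrusion should appear as a green extension without red. Since size and protein composition are unchanged, each protrusion should be about equally detectable in both groups, and missing the same fraction in each preserves the ratio.

The fusion could itself deform the membrane or form particles, particularly as ELM1 helps recruit the fission machinery. A constant background of such structures would dilute the effect: if it equalled the real control frequency, a doubling would read as 1.5-fold, whereas at a tenth of that frequency you would still see 1.9-fold. Native-promoter expression makes a large background unlikely, and free particles would not qualify as extensions attached to a mitochondrion. Both groups also carry the same construct, so a spurious difference would require darkness to change its behaviour substantially, which nothing here suggests.

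Movement could also create green-only edges if the colours are captured sequentially, and darkness may alter streaming. A mitochondrion travelling at roughly a micrometre per second shifts about 0.1 micrometre between frames, which is below optical resolution. Faster ones could show a fringe, but it would come with a red fringe on the opposite side and vanish when they paused. Your movies should distinguish that from a persistent extension, while the beads and single-colour controls cover fixed offsets and bleed-through.

I would expect the darkened seedlings to show about twice as many green extensions lacking red per hundred mitochondria as their siblings on the usual light cycle. Absolute counts will probably be low in both groups because some protrusions are too short or lie outside the illuminated layer, but the comparison should hold as designed.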